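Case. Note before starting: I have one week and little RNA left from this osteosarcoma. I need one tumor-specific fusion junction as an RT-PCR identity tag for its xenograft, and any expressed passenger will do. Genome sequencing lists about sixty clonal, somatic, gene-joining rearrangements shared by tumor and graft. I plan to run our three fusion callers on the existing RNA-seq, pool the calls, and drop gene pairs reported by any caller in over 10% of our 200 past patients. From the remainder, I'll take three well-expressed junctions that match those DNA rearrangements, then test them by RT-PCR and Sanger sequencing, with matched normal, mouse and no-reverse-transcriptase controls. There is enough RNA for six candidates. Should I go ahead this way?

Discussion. What I will finally record is a band from the graft whose Sanger trace crosses a particular junction. For that to mean identity, the rearrangement must belong to this tumor, persist in the graft, be transcribed, and amplify only from the intended template.

The recurrence filter is where I could first lose something real. Pooling three callers pools their noise, so one caller's habitual mistakes could blacklist a gene pair that is truly fused here. I also know that osteosarcomas repeatedly rearrange certain genes, notably TP53. If I were hunting a driver, I would worry about what the filter removed. But any passenger serves, and most private rearrangements should join pairs that never approach twenty appearances in our past patients. A few false exclusions cost me nothing.

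Could too few candidates remain? Many of the sixty joins will be wrongly oriented or lack an active promoter, so the expressed set may be much smaller. Still, I need only one success, and I will see the shortlist before spending any RNA.

Could I get a band without the tumor being there? Read-through transcription and template switching both produce convincing chimeras, but they are very unlikely to match an independently detected somatic DNA rearrangement. The matched normal tests for an ordinary human product, the mouse control covers host tissue, and the reaction without reverse transcriptase covers genomic DNA. Sequencing will expose a misprimed product of the right size.

That leaves the reverse, a true graft with no band. Osteosarcoma genomes are unstable, and a subclonal passenger could vanish during engraftment. These rearrangements, however, are clonal and already seen in the graft. One might be silenced or amplify badly, but three well-expressed junctions are unlikely to fail together, and I would still have RNA for three more.

I am fairly confident this will give me a tag within the week, since none of these worries holds up against the design. I will go ahead exactly as planned.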